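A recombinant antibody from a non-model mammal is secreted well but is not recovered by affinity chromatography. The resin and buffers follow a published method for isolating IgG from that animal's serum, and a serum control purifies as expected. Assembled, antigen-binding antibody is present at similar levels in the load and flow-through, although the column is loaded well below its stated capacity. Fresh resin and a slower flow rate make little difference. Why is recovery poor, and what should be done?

Most likely, the recombinant antibody belongs to a subclass that binds this ligand poorly. Serum usually contains several subclasses, so the control can purify well while one passes through unnoticed. Horse IgG subclasses, for example, differ markedly in binding to proteins A and G. Your checks already argue against overloading, worn resin and insufficient contact time.

Check which constant region was cloned, and confirm the plasmid sequence, since a mutation or misannotated Fc is the next possibility. Align the Fc with human IgG1 and compare the residues that contact proteins A and G at the CH2/CH3 junction. A largely conserved site makes that resin worth trying, even if the animal's serum IgG binds it poorly, though only a binding test will settle it. Interference from the medium or a low load pH is less likely. To test that, spike purified serum IgG into spent mock medium and see whether it is recovered.

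Then screen proteins A, G and A/G, using 1 mL of supernatant with about 25 µL of each resin, and compare load, unbound and eluted fractions. Include protein A at pH 8.5 to 9 with 2 to 3 M NaCl, which can rescue weak binding, and wash in that same buffer. Protein L is worth adding only for kappa light chains. Scale up whichever works, eluting at about pH 3 and neutralising immediately.

If nothing binds, keep the flow-through and use cation exchange or thiophilic chromatography followed by size exclusion, or immobilised antigen if it is plentiful. For future batches, add a C-terminal His tag to the heavy chain, or switch to a subclass known to bind if the native Fc is unimportant.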